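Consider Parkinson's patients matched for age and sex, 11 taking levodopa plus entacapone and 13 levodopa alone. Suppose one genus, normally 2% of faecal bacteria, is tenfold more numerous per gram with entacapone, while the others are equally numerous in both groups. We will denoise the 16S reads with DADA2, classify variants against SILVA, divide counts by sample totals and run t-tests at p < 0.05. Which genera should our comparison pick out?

Let's start with 100 bacteria in control stool, two of them from our genus. With entacapone we have 20 plus the unchanged 98, making 118. Extraction leaves some tough cells unbroken, and primers and 16S copy numbers favour some taxa, but these biases should act similarly in both groups. DADA2 discards errors and chimeras, and SILVA leaves some variants unnamed. We would lose our genus only if it amplified or classified very poorly, which nothing here suggests.

Then we divide by totals and lose the per-gram scale. Our genus rises from 2% to about 17%, while every other genus falls by 15% of its own share. Could that create false depletions? With 11 and 13 patients, detecting it even half the time needs between-person variation below roughly 20% of the mean. Gut genera commonly vary by 50 to 100% or more, so this shift only lifts each genus's chance of being flagged from about 5% to roughly 6 to 10%.

We should therefore pick out the expanded genus, at about 8.5-fold higher relative abundance, with most others nonsignificant. We should also expect a handful of mostly chance hits per hundred genera, leaning towards decreases, which false discovery correction should largely remove.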